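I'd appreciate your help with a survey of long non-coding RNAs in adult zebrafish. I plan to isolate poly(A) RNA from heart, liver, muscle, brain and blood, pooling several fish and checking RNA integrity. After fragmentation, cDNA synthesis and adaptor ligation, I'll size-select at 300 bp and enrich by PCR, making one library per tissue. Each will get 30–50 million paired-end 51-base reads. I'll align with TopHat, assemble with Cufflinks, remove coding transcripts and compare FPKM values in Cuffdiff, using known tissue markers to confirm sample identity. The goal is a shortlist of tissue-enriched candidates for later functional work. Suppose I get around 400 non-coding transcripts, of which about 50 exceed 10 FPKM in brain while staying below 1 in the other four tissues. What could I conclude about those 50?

With one library per tissue, each contrast rests on a single preparation, so the question is whether library bias, read sampling or abundance estimation could create a gap from above 10 FPKM to below 1.

At your depth, a 1 kb transcript at 10 FPKM corresponds to roughly 300–500 fragments, assuming most reads map, whereas 1 FPKM corresponds to roughly 30–50. Sampling noise is far too small to bridge that gap. Biases from length, GC content, size selection and PCR largely follow the transcript and act similarly in all five libraries, so they affect its absolute FPKM much more than its tissue ratio. Abundant globin or muscle transcripts can depress other values in those tissues, but are unlikely to produce a tenfold or greater difference against all four. Uncertain isoform assignment might affect an occasional entry, but would not explain the set.

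You can therefore conclude that these 50 are well-supported brain-enriched, polyadenylated candidate long non-coding RNAs, and I would expect most to show the same pattern by RT-qPCR. Pooling reduces the influence of any unusual fish, and the markers guard against sample swaps. The enrichment is relative to the four other tissues sampled, and it is best reported as fold differences, since single pools give Cuffdiff no true estimate of biological variance.

This is the shortlist you set out to obtain. Rank it by brain abundance and fold enrichment, and take the strongest candidates into functional work.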